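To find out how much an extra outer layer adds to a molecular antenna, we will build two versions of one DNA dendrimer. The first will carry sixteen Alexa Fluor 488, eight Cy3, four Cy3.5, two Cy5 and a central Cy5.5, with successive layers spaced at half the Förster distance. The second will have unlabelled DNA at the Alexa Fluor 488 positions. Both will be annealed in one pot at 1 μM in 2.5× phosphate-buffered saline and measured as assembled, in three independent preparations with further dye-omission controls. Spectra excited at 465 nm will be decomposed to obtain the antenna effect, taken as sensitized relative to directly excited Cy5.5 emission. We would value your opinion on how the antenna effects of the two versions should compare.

The comparison depends on how much extra light the outer layer captures and passes inward. At 465 nm, rough extinction coefficients are 25,000 per molar per centimetre for Alexa Fluor 488 and 10,000 for Cy3. Sixteen outer dyes therefore add about 400,000 to an existing total near 100,000. At half the Förster distance, ideal transfer is about 98%, giving a ceiling of roughly fivefold enhancement. Flexible linkers, missing strands and dye contacts will reduce that gain.

Cy5 can act as a trap as well as a relay, since closely spaced cyanines can form poorly emitting dimers and some molecules may be damaged. This could substantially lower delivery to Cy5.5. However, both versions use the same Cy5 sites, and excitation from either Alexa Fluor 488 or Cy3 must pass through essentially the same inner cascade. Halving Cy5 throughput would halve both antenna effects and preserve their ratio. It would obscure the comparison only if terminal emission became too weak to resolve, which is unlikely at 1 µM.

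The outer dyes also shade the solution. At 16 µM, they add an absorbance of roughly 0.4 per centimetre at 465 nm, reducing average excitation by about 15% in a shallow well or 35 to 40% at the centre of a standard cuvette. This merits an absorbance correction when the direct Cy5.5 reference comes from another sample or wavelength, but it is too small to erase a severalfold gain.

The Alexa Fluor 488 version should therefore show a clearly larger antenna effect, roughly two to four times that of the version with unlabelled outer DNA, using the same direct-excitation reference. The latter will still show some sensitization because Cy3 absorbs at 465 nm. Efficiency per absorbed photon may fall with the added step, even as total delivery to Cy5.5 rises.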